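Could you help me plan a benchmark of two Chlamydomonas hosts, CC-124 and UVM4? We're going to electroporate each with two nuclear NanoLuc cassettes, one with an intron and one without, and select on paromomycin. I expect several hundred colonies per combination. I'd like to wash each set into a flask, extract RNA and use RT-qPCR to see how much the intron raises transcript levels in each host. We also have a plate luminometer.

Those flasks could wrongly suggest that the intron does nothing. Resistant colonies are often mostly non-expressers, and limited evidence indicates that RT-qPCR on such pools can miss differences that luciferase detects. The share expressing differs between labs, so first assay 96 random clones per combination against the untransformed host. If most express in all four, try your flasks, enriching if only activity differs. Otherwise, enrich every combination by screening about 160 colonies each, retesting the brightest five and pooling equal cell numbers for RNA. Report that as a comparison of top expressers, with each fraction expressing listed separately.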